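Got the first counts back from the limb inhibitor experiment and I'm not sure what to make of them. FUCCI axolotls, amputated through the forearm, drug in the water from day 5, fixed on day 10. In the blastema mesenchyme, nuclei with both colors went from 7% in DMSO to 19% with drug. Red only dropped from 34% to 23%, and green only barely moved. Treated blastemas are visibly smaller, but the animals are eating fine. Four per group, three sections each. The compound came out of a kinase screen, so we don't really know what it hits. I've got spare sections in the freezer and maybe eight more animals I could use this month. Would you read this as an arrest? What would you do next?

It looks like a cell cycle block or delay, but I wouldn't call it an arrest yet, or place it at G1/S. Axolotl FUCCI can show both colors at G1/S and again at G2/M, when the Cdt1 reporter returns. Assuming green is Cdt1 and red is Geminin, your counts fit a stall at either. That second window may not hold in limb, so check whether DMSO mitoses carry both colors.

First check that the shift holds per animal, since your n is four. Then use the freezer sections:

- Measure integrated DAPI in whole nuclei. Double positives near 2N suggest G1/S, while 4N suggests G2/M.
- Stain for phospho-histone H3, which should fall with a G1/S or G2 block and rise with a mitotic one.
- Stain for cleaved caspase-3 and gamma-H2AX, since death could explain the smaller blastemas and replication stress could explain the stall.

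I'd then repeat the treatment with the eight animals, four DMSO and four drug, injecting EdU at about 10 to 20 µg/g intraperitoneally 24 hours before collection on day 10. A short pulse misses both groups, since neither is replicating. Control mitoses should be labeled and green-only nuclei mostly not. Unlabeled 2N double positives are G1/S, labeled 4N ones are G2/M, and weak labeling between 2N and 4N suggests slow replication. Cells stuck in G2 before the injection stay unlabeled, so keep measuring DAPI. Use a far-red azide and image the reporters first, because click chemistry can quench them.

Amputate both forelimbs if your protocol allows, collecting the second three to five days after washout to see whether the effect reverses.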